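Anyone sequencing RNA might assume that twice the total reads means twice the counts for every gene. Many genes don't oblige, so dividing by the total leaves artificial trends that can make unrelated genes appear linked.

Protein analysts similarly expect an inhibited enzyme's abundance to hold steady. Yet the drug CHIR99021 can deplete its target, for unknown reasons, raising the phosphorylated share without increasing the phosphorylated amount. Each correction assumes something untrue of its reference.

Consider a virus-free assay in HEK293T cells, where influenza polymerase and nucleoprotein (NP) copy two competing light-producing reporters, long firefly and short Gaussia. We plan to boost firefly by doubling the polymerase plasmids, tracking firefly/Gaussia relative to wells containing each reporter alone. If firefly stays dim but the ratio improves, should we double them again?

The firefly-only wells, like the depleted enzyme, are a reference exposed to treatment. Their decline can improve the ratio, luring us towards ever dimmer experiments.

In this assay, more polymerase without more NP can reduce output, especially from the longer reporter, although competition seems to ease. Long templates probably suffer most from scarce NP, but that remains unproven. Rescue has been seen only when both rise, so keep polymerase at twice baseline and double NP to match. Compare this with baseline and each increase separately, keeping total DNA constant. Inspect both reporters' raw light, alone and together, and count it a success only if firefly brightens in the shared wells.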